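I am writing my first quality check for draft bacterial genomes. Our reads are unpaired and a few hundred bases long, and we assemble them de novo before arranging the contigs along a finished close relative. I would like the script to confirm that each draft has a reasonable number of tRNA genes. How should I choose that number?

Take the relative's tRNA total and subtract every tRNA in rRNA operons or in repetitive tandem arrays about a read long or longer. Keep no representative copies, because these repeats break contigs and tend to disappear completely from the ordered sequence. The unadjusted total would fail good drafts. For E. coli K-12, expect only about half, roughly 46 of 86, and do not expect greater coverage to help. The subtraction is approximate, so centre your final window on the median of several trusted assemblies put through your own pipeline.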